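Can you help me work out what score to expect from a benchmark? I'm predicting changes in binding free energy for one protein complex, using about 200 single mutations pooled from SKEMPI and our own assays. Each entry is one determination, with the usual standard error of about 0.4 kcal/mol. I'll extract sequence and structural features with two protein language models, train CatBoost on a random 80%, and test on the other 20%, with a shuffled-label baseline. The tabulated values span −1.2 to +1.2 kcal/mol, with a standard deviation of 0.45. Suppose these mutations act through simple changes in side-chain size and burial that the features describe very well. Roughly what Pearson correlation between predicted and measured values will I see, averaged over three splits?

With features that capture the mechanism, you might expect a high correlation, but the measurement error is nearly as large as the whole spread of your data. The observed variance is 0.45², or about 0.20, and error contributes 0.4², or 0.16. That leaves about 0.04, so only around 21% of the variance reflects real differences between mutations. Assuming independent errors, even a perfect predictor of the true values would correlate with your measurements at only about √0.21, or 0.46.

CatBoost will fall short of that, because it must learn from 160 labels that are mostly noise. If its predictions correlate with the true effects at roughly 0.6–0.8, the measured correlation becomes about 0.27–0.37. With 40 test mutations, each split will fluctuate by roughly 0.15, and the three-split average by about 0.1. The shuffled baseline will scatter around zero and won't reveal this ceiling. Averaging four independent determinations per mutation would raise the ceiling to about 0.7, and including larger effects would also help.

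As designed, expect a Pearson correlation of roughly 0.3, limited mainly by measurement noise.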